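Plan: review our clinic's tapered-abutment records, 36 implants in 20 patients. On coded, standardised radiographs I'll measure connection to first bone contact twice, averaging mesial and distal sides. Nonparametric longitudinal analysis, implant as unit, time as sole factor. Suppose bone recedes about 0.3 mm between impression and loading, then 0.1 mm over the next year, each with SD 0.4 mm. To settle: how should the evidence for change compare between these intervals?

If this review misled you despite coded films and agreeing duplicate readings, I would first suspect the assumption of independence, since implants in one mouth share biology and habits. With only 1.8 implants per patient, though, the effect is limited. A within-patient correlation of 0.5 would inflate the variance roughly 1.4-fold, raising the standard error from 0.067 to about 0.08 mm. The early change would fall from 4.5 to about 3.8 standard errors, and the later one from 1.5 to 1.3. Even counting only 20 independent observations gives about 3.4 and 1.1, so clustering is unlikely to alter either conclusion.

Repeat readings would also miss a projection difference between visits, because both use the same image. To explain the early loss, however, it would have to average nearly 0.3 mm in one direction across implants. That is unlikely with standardised radiographs and a fixed landmark, and random angulation error is already part of your SD.

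You should expect strong evidence of recession between impression and loading, typically p around or below 0.001, and probably a nonsignificant change over the following year, with p roughly 0.1 to 0.3 if your estimates land near those values. Rank-based contrasts should behave much like these approximations. You have only about 20 to 30% power for the later 0.1 mm, so report it with its confidence interval, roughly −0.05 to 0.25 mm, which allows for either stability or a small continuing loss.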